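Why should glial progenitors make so few dopamine neurons in a recipe that also serves fibroblasts? I read that they do much better with another medium and no small-molecule cocktail, possibly because they need less pushing towards a neuronal fate. My note to myself is that a poor score under common conditions may reflect the conditions.

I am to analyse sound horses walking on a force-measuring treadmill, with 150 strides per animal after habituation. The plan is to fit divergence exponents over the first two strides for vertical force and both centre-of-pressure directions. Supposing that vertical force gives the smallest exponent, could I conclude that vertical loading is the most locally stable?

I would be ranking different signals under one recipe, which may suit some much better than others. My cell types are the signals, and my medium is the two-stride window. If the vertical curve flattens early, I would average its rise with its plateau and get a small slope, however fast it first diverged. So I couldn't conclude that yet.

In humans, the rapid rise takes around 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior. For horses I have only a suspicion, and waveform period won't settle it. I'll plot every curve until it levels off and locate the bends. If they differ, I'll refit between 10% and 90% of each rise, provided no slow tail dominates, and see whether vertical force still comes last.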